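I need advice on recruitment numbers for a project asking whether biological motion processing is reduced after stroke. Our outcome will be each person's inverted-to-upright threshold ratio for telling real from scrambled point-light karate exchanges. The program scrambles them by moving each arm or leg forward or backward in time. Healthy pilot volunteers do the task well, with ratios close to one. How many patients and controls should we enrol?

Fix the stimulus before calculating a sample size. Moving intact limbs gives ratios near one even with normal perception, leaving patients almost no inversion cost to lose.

Show three limbs per figure, generate three time offsets, and randomly allocate them among the three joints of each limb, reusing the values from limb to limb. With limbs disrupted internally, healthy ratios should approach two. That expectation rests on little evidence, so repeat your pilot with both schemes. Then base recruitment on the new ratios' variability and the smallest reduction that would matter clinically.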